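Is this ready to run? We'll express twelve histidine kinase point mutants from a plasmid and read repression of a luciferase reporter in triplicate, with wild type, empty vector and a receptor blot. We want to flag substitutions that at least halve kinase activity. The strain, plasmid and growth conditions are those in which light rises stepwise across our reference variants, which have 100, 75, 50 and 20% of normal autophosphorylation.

You're judging an enzyme by a distant output, which misleads when a little activity is enough for the whole response. Cells depleted of most of the receptor US28, for instance, still signal strongly, probably because the remainder nearly saturates the pathway. A kinase reporter can likewise stay fully repressed by a severely impaired mutant, and only a direct autophosphorylation assay then reveals the damage.

That requires output to be flat over the range of interest. Your reference variants show that yours responds on both sides of your cutoff, so a halved kinase won't pass as wild type.

Go ahead as planned. Compare each mutant with the light level corresponding to half activity, use the blot to confirm that defective mutants are present, and report those that match wild type as having no substantial defect under these conditions.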